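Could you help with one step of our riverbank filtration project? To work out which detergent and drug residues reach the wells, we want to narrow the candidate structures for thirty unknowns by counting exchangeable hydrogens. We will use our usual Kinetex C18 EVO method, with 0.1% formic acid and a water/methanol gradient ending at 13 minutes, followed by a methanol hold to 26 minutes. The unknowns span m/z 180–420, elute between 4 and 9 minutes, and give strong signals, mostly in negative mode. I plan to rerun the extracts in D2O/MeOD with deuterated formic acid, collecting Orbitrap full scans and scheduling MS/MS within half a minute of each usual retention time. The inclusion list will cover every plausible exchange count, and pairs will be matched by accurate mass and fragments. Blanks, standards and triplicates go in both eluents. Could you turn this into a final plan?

Your method suits these unknowns. Hydrogens on oxygen, nitrogen and sulfur generally exchange quickly, and the deuterated eluent should overwhelm the ordinary solvent in a small injection. Slow amide exchange or back-exchange in the source could lower some counts, but your standards should reveal a general shortfall, and the inclusion list will catch partly exchanged ions.

The scheduling depends on retention staying similar in the deuterated eluents. I would worry more about compounds emerging during the long methanol hold, where small changes in affinity can move peaks considerably. Yours elute well within the gradient, so I expect shifts comfortably below half a minute, although an acid near its pKa could move further. The full scans would still record its exchange count. Confusion with carbon-13 peaks is also unlikely, since strong signals and accurate masses let you follow the whole isotope pattern.

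The less obvious point is that an exchangeable hydrogen need not produce a mass shift. In negative mode, ionisation removes one of the deuterons, so a sulfonate, sulfate or carboxylic acid with no other labile hydrogen appears at its original mass. That could describe many of your detergent residues, and it could be mistaken for failed exchange. It is still a useful result because it excludes candidates with extra hydroxyl or NH groups, though positional isomers will usually remain tied.

Go ahead with the gradient, windows, blanks, standards and triplicates as proposed, running the ordinary eluent first and equilibrating fully before the deuterated set. Treat zero shift as one of the plausible entries on your inclusion list. Divide each shift by 1.0063, then add one for deprotonated ions or subtract one for protonated ions to obtain the neutral molecule's count, and keep the candidates that fit both that count and the fragments.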